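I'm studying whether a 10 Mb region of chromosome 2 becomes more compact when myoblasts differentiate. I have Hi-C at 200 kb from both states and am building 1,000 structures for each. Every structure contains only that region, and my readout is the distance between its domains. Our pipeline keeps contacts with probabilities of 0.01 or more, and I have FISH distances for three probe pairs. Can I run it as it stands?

Yes. A 1% cutoff causes trouble when whole-genome models are used to infer nuclear positions, which depend on the combined effect of many rare interchromosomal contacts. Your structures contain one stretch of one chromosome, and you measure only distances inside it, so there are no interchromosomal restraints to lose. Keep your usual cutoff and process both states identically. Optimize to convergence, repeat from independent starting coordinates and ask whether the change in domain distances exceeds the variation between runs. Then compare the modeled distances with your three probe pairs.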